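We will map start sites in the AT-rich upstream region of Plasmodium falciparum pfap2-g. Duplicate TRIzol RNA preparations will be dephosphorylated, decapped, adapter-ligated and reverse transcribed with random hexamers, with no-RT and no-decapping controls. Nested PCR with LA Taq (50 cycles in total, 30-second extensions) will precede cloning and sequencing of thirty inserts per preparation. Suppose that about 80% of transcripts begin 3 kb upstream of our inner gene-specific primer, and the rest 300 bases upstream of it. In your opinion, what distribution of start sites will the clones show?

Clone counts will reflect transcript abundance only if both products are recovered about equally well, and here they will not be. LA Taq needs roughly a minute per kilobase, so 30 seconds suits 300 bases but falls far short of 3 kb, especially on AT-rich DNA. Random priming and cloning also favour the short product. Even a twofold advantage per cycle would erase the long form's fourfold lead in two of the 50 cycles. Neither the controls nor the duplicates would reveal this loss. Detecting the distant start requires primers close to it.

Expect essentially all sixty clones to map to the minor 300-base site, with the dominant start missed.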